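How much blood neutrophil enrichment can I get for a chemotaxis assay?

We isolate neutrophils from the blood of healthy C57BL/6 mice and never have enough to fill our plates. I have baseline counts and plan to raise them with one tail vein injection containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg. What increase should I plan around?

Best answer: Change the injection first. Those doses given simultaneously can kill even wild-type mice rapidly. Give AMD3100, wait 20 minutes, and then give intravenous CXCL1, a schedule that has been tolerated. Plan on 10 to 14 times baseline, which is roughly additive and at most about double either agent alone.

Evidence for the deaths is thin, labs' results are mixed, and the risk in unirradiated mice is unquantified. Check the staggered schedule in a few animals, watching continuously after CXCL1 with humane endpoints agreed, and stop if they show distress.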